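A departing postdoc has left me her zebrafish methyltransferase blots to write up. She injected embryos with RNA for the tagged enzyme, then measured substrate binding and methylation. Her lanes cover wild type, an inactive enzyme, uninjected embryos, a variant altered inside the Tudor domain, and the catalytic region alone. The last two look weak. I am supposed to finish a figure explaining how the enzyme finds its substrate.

Weak lanes can arise because a needed domain is lost, because a broken domain hampers the rest, or because a truncation also removes a useful linker. Her two constructs could thus agree and both mislead. Before writing, I need an enzyme missing only the Tudor fold, with its neighbouring linker preserved. I'll repeat both assays with her controls at matched protein levels. If it works, I'll call the domain dispensable under these conditions. Otherwise, I'll move the junction and assess folding before calling it required.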